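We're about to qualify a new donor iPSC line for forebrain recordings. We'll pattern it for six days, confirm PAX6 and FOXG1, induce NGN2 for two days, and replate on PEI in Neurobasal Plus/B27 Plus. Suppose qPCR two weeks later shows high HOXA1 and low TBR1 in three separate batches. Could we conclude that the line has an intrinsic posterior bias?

Every batch would pass through the same new environment while still developmentally pliable. Any fate imposed by that environment would recur each time, and so look like a property of the cells.

Your shared environment is Plus at replating, which produces exactly that expression pattern in young NGN2 neurons, including properly patterned ones. It may act through retinoids, although that isn't settled. You couldn't separate donor from medium, and might reject a sound line.

Qualify it with patterning still completed before doxycycline, but with the first seven days after replating spent in standard Neurobasal and B27 without vitamin A. Bring in Plus only afterwards. Alongside, keep sister wells with immediate Plus and with none. If the medium is responsible, only the immediate wells should look posterior. Start questioning the line only if the pattern persists in the other two.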